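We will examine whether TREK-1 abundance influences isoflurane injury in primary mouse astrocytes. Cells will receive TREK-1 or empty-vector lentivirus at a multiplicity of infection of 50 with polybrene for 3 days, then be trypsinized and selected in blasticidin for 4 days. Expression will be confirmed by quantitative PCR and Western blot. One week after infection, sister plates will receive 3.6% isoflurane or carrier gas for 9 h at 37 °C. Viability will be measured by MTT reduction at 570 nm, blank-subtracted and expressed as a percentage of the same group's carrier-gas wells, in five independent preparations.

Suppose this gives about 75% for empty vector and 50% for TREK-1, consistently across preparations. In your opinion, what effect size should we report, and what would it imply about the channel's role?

Report that TREK-1 overexpression lowered MTT viability after isoflurane by a further 25 percentage points, from 75% to 50%. This is a doubling of the loss, or a viability ratio of about 0.67. Calculate the difference within each preparation and give the mean with its 95% confidence interval, using n = 5. The result implies that more TREK-1 makes astrocytes more susceptible to this exposure.

The high viral dose, polybrene and selection could stress the cells, but both groups undergo them. Any difference in starting cell number or baseline MTT reduction also divides out, because each group is expressed against its own carrier-gas wells. The gap therefore reflects a different response to isoflurane, and its consistency across independent preparations, with expression confirmed, supports attributing it to TREK-1 abundance.

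Describe the outcome as MTT viability, which combines cell number and metabolic activity. The supported conclusion is that raising TREK-1 worsens injury from 3.6% isoflurane over 9 h. Whether the native channel is required is a separate question for a knockdown.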